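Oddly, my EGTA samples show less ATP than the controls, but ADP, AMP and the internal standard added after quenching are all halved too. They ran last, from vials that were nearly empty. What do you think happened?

The autosampler almost certainly drew short from the nearly empty vials. Your internal standard went in after quenching, so EGTA's effect on the enzymes cannot explain its loss, and everything halving together points to about half the volume being injected.

Divide each peak area by the internal standard area from the same run and compare again. If the peaks are well shaped and above your quantification limit, those ratios should be usable, and the ATP difference will probably disappear.

To confirm, transfer any remaining sample into low-volume inserts, remove bubbles and reinject beside a control and a standard. If the standard is now low too, check for an injector leak or detector drift. If only the EGTA samples stay low, test standards with and without EGTA for interference, especially if you use mass spectrometry. Next time, use inserts and randomize the run order.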